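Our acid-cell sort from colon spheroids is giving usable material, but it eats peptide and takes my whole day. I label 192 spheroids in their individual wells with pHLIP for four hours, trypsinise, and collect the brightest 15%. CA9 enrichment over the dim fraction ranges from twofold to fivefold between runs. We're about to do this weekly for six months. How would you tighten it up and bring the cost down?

I'd pool the spheroids, label for longer and standardise the dissociation and gates. At 100 µL per well you use about 19 mL of peptide solution, so pooling into 4 mL cuts that nearly fivefold.

1. Fix the seeding number, harvest day and time since feeding. Photograph a dozen spheroids each run and keep the diameter within about 10%, since size strongly affects the acidic core and is my first suspect for the variation. Aim for 500 µm or more with little necrosis.
2. Pool with wide-bore tips into a low-attachment dish, at your current peptide concentration, and rock gently to prevent fusion. Crowding can acidify the medium and label the rims, so check its pH at the end and add volume if it falls by more than about 0.1.
3. Try labelling for 24 hours (2 µM for variant 3), using more medium or the original wells if needed. That frees your morning and lets inserted peptide build up in the core. Four hours may be too short for the core to outshine the rim, so compare central sections at both times.
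4. Then titrate once at full, half and quarter concentration, and keep the lowest that preserves enrichment. Buy one lot and freeze single-use aliquots in low-binding tubes.
5. Dissociate in one tube with fixed timing and trituration, then keep the cells cold. Incomplete digestion loses core cells, while excess trypsin may remove label, so compare Accutase once.
6. Gate on live singlets, as dead cells can be very bright. pHLIP also sticks to rim cells regardless of acidity, so your brightest 15% may include a varying share of them. Co-label with non-inserting K-pHLIP in another colour, compensate, and collect pHLIP-positive, control-negative cells, keeping the extra peptide if it improves enrichment. Define the dim gate as tightly as the bright one, use beads to keep the settings consistent, and sort a fixed number straight into lysis buffer if you only need RNA.

Log diameter, cell yield, viability and the bright-to-dim fluorescence ratio. If CA9 enrichment tracks diameter, tighten the culture, and if it tracks yield, look at digestion. If fluorescence separation is steady with rim cells excluded while CA9 swings, the sort may be fine, because CA9 also responds strongly to hypoxia. Running several weeks' RNA on one qPCR plate will reveal assay variation.

Run the old and new methods side by side twice before committing. If pooling reduces enrichment, label in the wells at 40 to 50 µL instead.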